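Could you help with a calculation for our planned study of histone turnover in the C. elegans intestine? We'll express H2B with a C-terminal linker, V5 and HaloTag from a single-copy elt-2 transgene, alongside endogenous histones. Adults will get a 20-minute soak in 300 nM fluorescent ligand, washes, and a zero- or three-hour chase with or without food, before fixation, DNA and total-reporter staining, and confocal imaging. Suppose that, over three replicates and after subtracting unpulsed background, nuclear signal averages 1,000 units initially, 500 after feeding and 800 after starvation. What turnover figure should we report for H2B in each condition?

I start with the fractions remaining, which are 500/1,000 after feeding and 800/1,000 after starvation. Before calling the losses turnover, I want to know which pool I am watching.

Could the fusion sit in the nucleus without ever entering chromatin? Nuclear fluorescence alone would not exclude that. However, H2B generally tolerates C-terminal fusions, including HaloTag, and H2A–H2B dimers exchange into chromatin without replication. A single-copy transgene alongside the many endogenous histone genes is also unlikely to swamp the deposition machinery. For the signal to represent only free protein, incorporation would have to fail almost completely, which I think unlikely. Some soluble protein will contribute, and comparing the reporter pattern with the DNA stain offers a useful first check.

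I also wonder about dilution or continued labelling. Adult intestinal cells do not divide, so labelled protein isn't being shared among daughters, and integrated nuclear intensity is insensitive to changes in nuclear size. Leftover ligand would raise the chase values and understate loss, but it would have to add 300 units specifically in starved worms to explain the gap. That seems too much after a short, dilute pulse and washes. I would keep the total-reporter stain as a separate measurement, since dividing by it would mix synthesis into the loss estimate.

I would report that 50% of pulse-labelled nuclear H2B–HaloTag was lost over three hours with food, compared with 20% during starvation. Assuming first-order loss, the rate is −ln(fraction remaining)/3, giving 0.23 per hour fed and 0.074 per hour starved. These correspond to apparent half-lives of 3.0 and about 9.3 hours, so turnover is roughly threefold slower in starvation. I would lead with the percentages and name the reporter, because two time points cannot establish exponential decay and the tagged protein's absolute rate need not equal that of endogenous H2B.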